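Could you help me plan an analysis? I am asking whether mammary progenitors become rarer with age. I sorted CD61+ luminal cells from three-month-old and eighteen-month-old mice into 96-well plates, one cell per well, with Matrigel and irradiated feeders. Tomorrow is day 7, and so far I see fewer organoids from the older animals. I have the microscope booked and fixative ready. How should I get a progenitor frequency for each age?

The usual approach is to divide organoids by wells seeded, but that confuses fewer progenitors with smaller clones. Inspection can already overlook around half of productive luminal wells. If age slows growth, more will slip from view and mimic a loss of progenitors, even with blinded scoring.

Put the fixative away. Take your images tomorrow, then dissociate every well separately with dispase followed by trypsin, especially remembering those where you see nothing. Transfer each to an adherent colony assay with irradiated fibroblasts, serum, EGF and 10 µM Y-27632 under 5% oxygen. Dilute only the large clones, and plate the others completely.

After 6–7 days, the proportion of original wells giving epithelial colonies is your frequency. Colonies divided by the fraction plated gives each clone's output. Compare the ages on both, using medians and distributions for output. Equal frequencies with lower output would mean that progenitors are just as common but less productive in culture.

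I cannot predict the undercount in old mice, so match images to colony results within each age group.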